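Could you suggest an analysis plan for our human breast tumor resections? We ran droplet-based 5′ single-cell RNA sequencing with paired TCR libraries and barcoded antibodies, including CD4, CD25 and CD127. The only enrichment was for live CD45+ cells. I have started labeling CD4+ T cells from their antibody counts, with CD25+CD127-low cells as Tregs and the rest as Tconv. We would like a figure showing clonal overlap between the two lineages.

A CD25+ cell in a breast tumor can retain CD127 while expressing the program of an activated Treg. Such cells can also take part in much of the clone sharing with Tregs. Your labels put them in Tconv, which could inflate overlap just as it would on a sorter.

1. Correct the antibody counts for background, remove doublets and assign three labels: CD25-negative regardless of CD127, CD25+CD127-low, and CD25+CD127+. Keep the last group as provisionally Treg-like, because deleting it would hide a possible intermediate.
2. Test that assignment against both other groups in each tumor, as the supporting evidence is still sparse. Look for FOXP3, CTLA4, TIGIT, CCR8, LAYN and TNFRSF4 above Tconv levels, with reduced but detectable IL7R. The cells may cluster with Tregs. If they instead lack this program and express abundant CD40LG, TCF7 and ANXA1, favor conventional identity. Inspect individual cells, since pseudobulk averages cannot separate a mixture from an intermediate.
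3. Examine your Treg group too. Flag cells low in FOXP3 and high in CXCL13, PDCD1 and IFNG as having uncertain identity.
4. Compute Morisita–Horn similarity for all three pairs in each patient. It equals 2Σ(xy)/(Σx² + Σy²), where x and y are a clonotype's proportions in the groups compared.
5. Identify clonotypes present in all three groups. Also add up the fraction of Tregs whose clonotypes occur among double-positive cells, and separately among Tconv.
6. You have no subset sort purity to consult, so check whether sharing rests on cells near the antibody thresholds. Misassigning even 1–3% can make a large clone appear shared.

Build the figure from the three groups, patient by patient, and show your original labels only as a sensitivity analysis. Avoid claiming suppression or a direction of conversion, even if pseudotime suggests one.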